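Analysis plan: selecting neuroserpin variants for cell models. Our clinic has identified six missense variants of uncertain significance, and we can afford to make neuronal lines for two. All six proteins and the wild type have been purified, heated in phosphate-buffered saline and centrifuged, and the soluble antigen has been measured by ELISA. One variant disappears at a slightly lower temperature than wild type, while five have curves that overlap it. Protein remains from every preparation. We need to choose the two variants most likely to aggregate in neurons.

No variant will be dropped on the present curves. Neurons contain hundreds of grams of macromolecules per litre, which favours self-association and alters folding pathways. Saline lacks this crowding, so any of the five overlapping curves could be a false negative. Selection will follow a comparison with and without a crowder.

1. We will bring each protein to 1 mg/ml in PBS, pH 7.4, containing 0.1% polyethylene glycol, and dissolve Ficoll 70 to 40% (w/v) in the same buffer.
2. Using a positive-displacement pipette, we will add three volumes of Ficoll stock or buffer to one of protein. Wild type must enter both media, since its own midpoint may move.
3. Triplicates will be heated together for two hours, with matched controls at 4°C. A pilot spanning 37–70°C will locate each transition for sampling at 2°C intervals.
4. Chilled samples will be spun at 10,000 × g for 20 minutes, and supernatants read by polyclonal ELISA with matched standards.
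5. Readings will become percentages of the cold control for that protein and medium, from which we will fit the midpoint, T50.
6. We will report ΔT50 = T50(variant) − T50(wild type) in each medium, and ΔT50(Ficoll) − ΔT50(buffer), all with confidence intervals.

Priority will go to the two variants with the most clearly negative ΔT50 in Ficoll, even if they looked normal in saline.

Before committing, we will repeat their measurements with cooled samples diluted to the same low Ficoll concentration, because viscosity slows sedimentation. Native PAGE will check for soluble oligomers, and any variant gaining a cysteine will be run on reducing and non-reducing gels. We will also measure inhibitory activity at 37°C.

How often buffer conceals a defect is unknown, so a Ficoll titration and comparisons with dextran and sucrose will test whether crowding explains any shift. The ranking reflects irreversible change in already folded protein, and the cell lines must address folding itself.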